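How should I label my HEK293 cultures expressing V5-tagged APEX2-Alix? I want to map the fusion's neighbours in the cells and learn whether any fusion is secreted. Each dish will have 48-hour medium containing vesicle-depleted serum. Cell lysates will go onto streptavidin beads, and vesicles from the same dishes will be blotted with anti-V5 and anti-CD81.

Best answer: People will worry about bovine vesicles swamping the preparation, but your depleted serum addresses that. The setup does resemble a riskier one, in which a reaction is expected to mark particles dispersed above a cell layer. Secreted APEX2 vesicles treated that way can show no detectable biotin, probably because they are so dilute.

For this to mislead you, however, some conclusion must rest on vesicle biotinylation. Yours rests on an antibody to V5, which detects the fusion whether or not any labelling occurred. The vesicles may well stay unlabelled, and your answer about secretion will be the same.

Label on the dish in the ordinary way. Add 500 µM biotin-phenol for 30 minutes, then 1 mM H2O2 for one minute, and quench. Save the medium, wash the cells with quenchers, and lyse them for capture. Then isolate the vesicles from the saved medium and run your antibody blots.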